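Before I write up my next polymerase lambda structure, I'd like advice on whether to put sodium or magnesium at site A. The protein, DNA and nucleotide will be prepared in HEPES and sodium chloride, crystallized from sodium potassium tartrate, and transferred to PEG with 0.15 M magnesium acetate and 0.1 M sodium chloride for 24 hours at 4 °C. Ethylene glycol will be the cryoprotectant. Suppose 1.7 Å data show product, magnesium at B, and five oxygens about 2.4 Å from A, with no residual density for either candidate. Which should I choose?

Choose sodium, using the normal criteria of density and coordination geometry.

Long contacts at site A need more investigation when a polymerase crystal has been grown in concentrated calcium, because calcium can remain there after a day-long cold magnesium soak. In that setting, partly occupied calcium could pass for sodium. Your crystals meet no calcium from preparation through freezing, so there is none to retain, and you need neither a calcium/magnesium model nor extra data to search for it.

I would finish the assignment as follows.

1. Omit the ion at A, refine briefly and inspect the difference map. A clear peak should return at the center of the ligands. If none does, leave the site empty.
2. Refine sodium and magnesium in separate runs with loose metal-oxygen restraints. The ions have ten electrons each, so similar maps are expected, and tight restraints would bias the distances that distinguish them.
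3. Examine the coordination. Magnesium strongly favors six oxygens in a regular octahedron at about 2.1 Å. Sodium accepts five or six in a less regular arrangement at about 2.4 Å, which matches your description. Potassium from the growth solution would sit farther away, at roughly 2.8 Å.
4. Compare the ion's B-factor with those of its ligands, and confirm that the final difference map is flat. Similar values support a well-occupied site.
5. Check B on its own merits. Magnesium there does not require magnesium at A. Nor does the product, since the ion present at freezing need not be the one that supported the reaction.

In the write-up, give the distances and coordination number as your grounds for the assignment, and avoid implying that sodium catalyzed the addition. Provided the contacts stay near 2.4 Å under loose restraints, deposit sodium at A and magnesium at B.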